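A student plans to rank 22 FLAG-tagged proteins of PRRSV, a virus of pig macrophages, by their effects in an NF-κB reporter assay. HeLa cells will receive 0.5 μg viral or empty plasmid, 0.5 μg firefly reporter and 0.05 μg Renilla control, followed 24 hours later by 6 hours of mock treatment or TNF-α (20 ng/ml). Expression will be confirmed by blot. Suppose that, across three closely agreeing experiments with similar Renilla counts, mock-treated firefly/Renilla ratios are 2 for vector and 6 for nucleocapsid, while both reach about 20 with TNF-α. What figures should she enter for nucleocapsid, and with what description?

I first need to decide what each number should be divided by. Against vector under the same treatment, nucleocapsid gives 6/2, or 3, without TNF-α, and 20/20, or 1, with it. If I instead divide each stimulated value by its own mock value, I get 10-fold induction for vector and 3.3-fold for nucleocapsid, which looks like 67% inhibition. That calculation assumes the baseline is a shared factor that cancels, but here nucleocapsid has changed the baseline. The whole apparent inhibition comes from the denominator, while stimulated output is unchanged.

What else differs between these wells? DNA amounts match, but only one plasmid makes a viral protein, which could depress Renilla and inflate the ratio. Renilla would have to fall by about two-thirds to explain the basal effect, and its counts are similar, so I can dismiss that. A general boost to firefly expression should also have raised the stimulated value, unless that reading is at a ceiling. A ceiling is possible with this strong TNF-α dose, so I would not rule out enhancement at lower doses.

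I also wonder whether the response is peculiar to HeLa cells, since pig macrophages differ in their sensors and signalling partners. The size of the effect could well differ there. However, vector and all 22 proteins share the same cell background, so this limits extrapolation to infection without changing the figures for this screen.

I would enter 3.0-fold relative to vector for mock treatment and 1.0-fold relative to vector for TNF-α. On a single scale with mock-treated vector set to 1, nucleocapsid is 3 and 10, against 1 and 10 for vector. My description would be: "Nucleocapsid raises basal NF-κB reporter activity about threefold in HeLa cells, with no detectable change in the level reached after 6 hours of TNF-α at 20 ng/ml." She should rank it as a basal activator.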